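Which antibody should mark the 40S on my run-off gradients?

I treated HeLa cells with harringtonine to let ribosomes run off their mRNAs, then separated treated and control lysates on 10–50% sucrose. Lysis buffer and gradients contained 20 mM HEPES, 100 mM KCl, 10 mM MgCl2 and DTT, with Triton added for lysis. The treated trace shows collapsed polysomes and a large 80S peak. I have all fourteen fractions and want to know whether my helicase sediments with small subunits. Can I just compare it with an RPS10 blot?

Yes, RPS10 is a suitable marker for these gradients.

The time to worry is when polysomes have been taken apart with EDTA. Chelating magnesium loosens rRNA folding, and in human lysate about 30 mM EDTA appears to remove essentially all RPS10 from the small subunit. The band then sits at the top of the tube, away from 18S rRNA. Your polysomes disappeared through run-off in living cells, and both lysate and gradients contained 10 mM magnesium with no chelator. That cause of release is absent, so you can proceed normally.

1. Assign the 40S, 60S, 80S and polysome regions on each absorbance trace. Match them to fraction numbers, allowing for the tubing volume between the detector and the collector.
2. Take the same proportion of all fourteen fractions from each gradient. If the protein is too dilute, precipitate every sample in the same way.
3. Run the samples in order, with a lane of the corresponding input lysate.
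4. Probe for RPS10 and the helicase, on the same membrane if their sizes allow, and keep exposures below saturation.
5. Compare RPS10 with the trace. Expect it in the 40S, 80S and polysome regions of the control, with much of the polysomal signal moving into the 80S region after harringtonine.
6. Divide the helicase signal in each fraction by its total across that gradient, and plot this beside the RPS10 profile.

A helicase peak that coincides with RPS10 at the 40S position is consistent with binding to free small subunits or initiation complexes. Signal that moves from polysomes toward 80S after run-off supports an association with ribosomes or the mRNAs they carry. As with any gradient, an unrelated complex can sediment at the same position, so follow up with an immunoprecipitation if you want to claim a physical interaction.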